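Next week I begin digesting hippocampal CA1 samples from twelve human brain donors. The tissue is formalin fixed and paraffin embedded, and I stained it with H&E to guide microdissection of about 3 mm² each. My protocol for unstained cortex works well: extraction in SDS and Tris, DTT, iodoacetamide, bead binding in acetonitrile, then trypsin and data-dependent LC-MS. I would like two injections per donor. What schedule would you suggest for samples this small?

Your cortex protocol needs reordering. Once tissue carries H&E, reduction and alkylation in the lysate may leave only a fifth of the expected peptide, putting your second injection at risk. Purifying the protein on SP3 beads beforehand largely removes that penalty. Eosin seems to be the cause, though this is unproven.

On day one, extract without DTT or iodoacetamide. Shake each cleared lysate for 10 minutes with 200 µg of beads and 2.5 volumes of acetonitrile. Wash with 70% ethanol twice, then acetonitrile. Next, in 80 µL of 50 mM ammonium bicarbonate, allow 45 minutes with 10 mM DTT at 50 °C. Cool, and allow 45 minutes with 20 mM iodoacetamide at 22 °C, protected from light. Leave overnight at 37 °C with 1:50 trypsin.

On day two, repeat the trypsin dose for four hours. Add formic acid to 1%, rebind in 95% acetonitrile, wash with acetonitrile and elute in 2% DMSO.

The evidence is slim, so first compare fluorometric yields from both orders on spare stained and unstained sections.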